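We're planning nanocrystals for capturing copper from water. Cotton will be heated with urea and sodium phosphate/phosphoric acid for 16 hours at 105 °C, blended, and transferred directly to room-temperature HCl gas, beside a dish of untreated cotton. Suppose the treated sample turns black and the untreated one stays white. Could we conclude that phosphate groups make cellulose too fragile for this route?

Most people would first blame excessive gas exposure, but your white control would show that cellulose itself tolerates the dose. My concern is that the samples differ both in the intended modification and in whatever remains from making it. Unremoved reagents can react in the next step, and the product then gets the blame.

Sixteen hours probably leaves over half your urea, so you could abandon a workable adsorbent because of a short cure. Incompletely cured, unwashed material goes black in HCl gas almost at once and for good, even when dry and white. Urea residues appear responsible, although the mechanism is unknown. Fully cured material carries phosphate too, yet darkens only slightly.

Before judging the route, cure at 105 °C with ventilation for two to three days. Plot mass against time, continuing past the linear decline until it nearly levels off, because urea's labile products must also decompose. Then expose a small portion, and heat the remainder longer if it blackens.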